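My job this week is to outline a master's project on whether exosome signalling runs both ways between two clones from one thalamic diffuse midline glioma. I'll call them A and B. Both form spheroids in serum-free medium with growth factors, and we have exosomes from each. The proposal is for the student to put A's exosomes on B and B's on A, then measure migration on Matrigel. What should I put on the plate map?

A straight swap could leave the student concluding that neither preparation does anything. In this tumour, sibling exosomes don't detectably change the migration of untreated spheroids. When GW4869 is used to reduce exosome release, though, migration slows within two to three days, and donor exosomes partly restore it.

Why would they act only then? Possibly the recipient's own exosomes already saturate the response. It could also be that the drug slows cells through broader changes in lipid metabolism, which lipids or proteins in the preparation offset. Rescue won't tell me which is right. I don't need to know that to draw the plate map, because either explanation calls for testing inhibited recipients before declaring a preparation inactive.

First, the student should check 10 µM GW4869 in A and B separately, looking for reduced vesicle release with viability intact. I'll tell them to expect uneven, partial suppression.

Then each recipient needs four parallel groups: DMSO, DMSO with the other clone's exosomes, GW4869, and GW4869 with those exosomes. The exosome dose will be 10 µg of protein per mL. Treatments will go on again every one to two days, with the inhibitor present from start to finish.

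They'll photograph every day and scale each migrated area to that spheroid's starting area. For each direction, they'll calculate what exosomes add in DMSO and what they add in GW4869. Rescue means clearly exceeding the drug-only wells, even while falling short of the vehicle wells.

If both directions show rescue, the thesis can say that each clone's preparation supports migration in its inhibited sibling. It can't turn that into a claim that the untreated clones drive each other's movement. I'm putting eight conditions on the map and wording the aim around inhibited recipients.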